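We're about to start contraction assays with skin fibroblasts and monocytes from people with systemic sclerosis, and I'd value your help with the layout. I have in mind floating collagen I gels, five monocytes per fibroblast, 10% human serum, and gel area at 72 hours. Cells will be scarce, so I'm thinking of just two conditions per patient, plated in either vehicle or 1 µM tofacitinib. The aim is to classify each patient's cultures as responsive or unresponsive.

Spend your first spare cells on gels that get tofacitinib only at 24 hours, with matching vehicle. With healthy cells in attached gels, that addition strongly inhibits contraction, while the same 1 µM at plating leaves strong contraction. You could therefore label a culture unresponsive purely because of your schedule. Patient cells and floating gels both go beyond what is known, so keep the plating dose as well.

For your best-yielding samples, also try dosing on both days, and a single dose equal to the combined amount. I can't promise that topping up will do what waiting does. Read area at 72 hours, and reserve material for viability and phospho-STAT3.

Where the plating dose works, there is no need to wait. Where it fails but delayed and repeated doses succeed, suspect waning drug activity and use either. Where only delay succeeds, withhold the drug for the first day.

Call a culture unresponsive only if it contracts at both addition times with phospho-STAT3 demonstrably suppressed.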